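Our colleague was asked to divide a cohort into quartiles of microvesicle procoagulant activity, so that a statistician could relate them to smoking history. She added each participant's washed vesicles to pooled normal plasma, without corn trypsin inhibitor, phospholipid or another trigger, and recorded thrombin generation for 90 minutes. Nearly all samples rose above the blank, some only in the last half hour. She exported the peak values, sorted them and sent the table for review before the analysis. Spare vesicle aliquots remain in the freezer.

Quartiles cut from this table could misplace many of the less active participants and distort the association with smoking. A late curve that has not returned to baseline lacks its alpha-2-macroglobulin correction, so its peak is inflated and its endogenous thrombin potential is unavailable. Late curves also repeat badly. Rising above the blank does not make them measurable, and dropping them would remove the low end of the cohort.

She was right to omit corn trypsin inhibitor and phospholipid, but the pool's tissue factor pathway inhibitor (TFPI) still restrains such a faint trigger. She should remeasure everyone with TFPI blocked, because treated and untreated values cannot share a ranking.

1. Prepare a pool from blood taken into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, throwing away the first tube. Otherwise, activation by the tube may raise the blank once the brake is off.
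2. Centrifuge for 15 minutes at 2,000 g at room temperature, combine, centrifuge again and store portions at −80°C.
3. Give freshly thawed plasma 15 minutes at 37°C with inhibitory antibodies against human TFPI. Titrate from a starting point of 100 µg/mL, seeking complete curves from weak samples while treated blanks remain flat for 90 minutes.
4. Pipette duplicates of 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin, still omitting both additives. The calibrators need identically treated plasma.
5. After 10 minutes of warming, start with calcium and fluorogenic substrate and read for 90 minutes.
6. Check that the curves finish and that duplicate peaks vary by roughly 6%, then form quartiles from the peaks.

This approach rests on little published evidence, particularly regarding tubes, so the check in step 3 should come before she thaws the cohort. The statistician should also receive sample storage times and be told that the quartiles rank isolated vesicle activity. They are not validated categories of thrombosis risk.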